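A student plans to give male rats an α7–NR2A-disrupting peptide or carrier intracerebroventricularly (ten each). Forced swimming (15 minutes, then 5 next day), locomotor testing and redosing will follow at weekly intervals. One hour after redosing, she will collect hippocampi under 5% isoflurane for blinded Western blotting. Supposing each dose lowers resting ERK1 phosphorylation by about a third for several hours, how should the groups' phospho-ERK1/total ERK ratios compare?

ERK1 is phosphorylated by MEK and dephosphorylated by phosphatases, with the phosphate turning over within minutes. A phospho-ERK1 blot therefore gives a snapshot of signalling around the time the tissue is collected. Dividing by total ERK corrects for differences in the amount of ERK loaded, so, with total protein unchanged, the ratio follows the level of phosphorylation.

Forced swimming is a stressor that can change hippocampal ERK phosphorylation, so it is reasonable to ask whether it could mask the peptide's effect. The acute response lasts roughly minutes to hours, however, and the weekly schedule puts collection about two weeks after swimming and one week after locomotor testing. To matter, two brief swims would have to leave a lasting change that either differed substantially between groups or drove phosphorylation so low that it could fall no further. Neither is likely after so short an exposure and so long a recovery. Both groups also swim, so any small lingering shift in baseline would be shared, as is the isoflurane exposure at collection.

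The treatment that determines the comparison is the final dose. Its effect lasts several hours, so tissue taken at one hour falls well within the period of reduced phosphorylation. The earlier doses will have worn off long before and will not add to it.

**The peptide group's mean phospho-ERK1/total ERK ratio should be about one third lower than the carrier group's.** With the carrier mean normalised to 1.0, she should expect roughly 0.67 in the peptide group, with individual rats scattered around those means. On the blot, this will appear as a weaker phospho-ERK1 band at 44 kDa alongside similar total ERK bands.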